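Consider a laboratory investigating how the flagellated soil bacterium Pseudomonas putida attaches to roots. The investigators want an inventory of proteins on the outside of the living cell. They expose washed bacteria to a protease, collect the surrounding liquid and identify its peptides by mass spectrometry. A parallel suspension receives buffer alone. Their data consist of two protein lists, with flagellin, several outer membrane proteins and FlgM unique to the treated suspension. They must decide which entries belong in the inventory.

Subtracting one list from the other assumes that secreted proteins contribute equally to both. Yet washed cells held briefly in buffer may yield almost no detectable exported protein until protease is added. A soluble protein such as FlgM can therefore survive subtraction without being attached to the surface. The following procedure allows for this.

1. Incubate washed, mid-log cells in PBS, starting with 2 µg/mL trypsin for 15 minutes at 37°C and checking that the organism tolerates these conditions. Run a control without enzyme.
2. Remove the cells and digest both supernatants with fresh trypsin for about 20 hours. This improves peptide yield and makes incomplete digestion an unlikely explanation for absence from the control.
3. Before comparing lists, classify each protein as surface-anchored, secreted or cytoplasmic, using annotation and known biology. This step has the greatest effect on the inventory. Anchored proteins are surface candidates. Secreted proteins found only after treatment are reported separately as showing protease-dependent recovery.
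4. Assess lysis in each strain and treatment from ribosomal proteins and elongation factor Tu. A secreted protein that rises and falls with these markers may have leaked. One that varies independently is less likely to have leaked, but is still not shown to be anchored.
5. Where the cause matters, measure handling losses by adding intact protein to a control before cell removal. Use inactivated trypsin to test whether cleavage is needed, and immunoblot pellets and supernatants to follow release. These checks are logical but unvalidated.

Missing peptides do not prove burial, because an exposed domain may resist cleavage.

The effect may reflect increased export, liberation of cell-associated protein or better recovery of peptides. Evidence is limited to Salmonella, so it needs checking in P. putida with replicate cultures. Empty controls should not be expected from long incubations or concentrated medium, nor this FlgM pattern from cells without functional flagellar export.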